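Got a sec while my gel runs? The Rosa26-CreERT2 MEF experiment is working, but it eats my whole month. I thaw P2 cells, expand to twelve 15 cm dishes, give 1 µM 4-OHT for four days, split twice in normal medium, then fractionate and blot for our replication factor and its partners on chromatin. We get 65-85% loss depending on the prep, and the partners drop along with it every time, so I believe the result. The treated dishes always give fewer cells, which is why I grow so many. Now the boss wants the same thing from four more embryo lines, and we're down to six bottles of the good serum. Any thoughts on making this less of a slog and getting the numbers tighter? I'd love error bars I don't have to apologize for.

I'd shorten the treatment, harvest earlier and scale down. Your treated cells grow more slowly, so two splits give any undeleted cells time to take over, which probably explains much of that 65-85% range.

Before starting the four lines, run one six-well pilot with 100, 250 and 500 nM 4-OHT for 24 or 48 hours, harvesting on days 3, 4 and 5. Check deletion by genomic qPCR and protein by western, and take the gentlest, earliest condition that works. If deletion is complete but protein lingers, wait another day or two. If escapers still win, treat confluent cells in low serum, then replate into full medium and harvest in the first S phase, roughly 18-24 hours later.

Include Rosa26-CreERT2 cells without the floxed allele, with and without 4-OHT, if you haven't already. Cre itself damages DNA and slows MEFs, and fewer S-phase cells would mean less of most replication proteins on chromatin. Your result may well be right, but that would also reproduce every time. A 30-minute EdU pulse in a parallel well shows whether S-phase fractions are comparable, and blotting total lysate separates failed loading from protein loss.

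One 10 cm dish per condition should cover several blots. Extract one to two million cells in about 100-200 µl of CSK buffer with 0.5% Triton, load equal cell equivalents, and normalize to histone H3 within the linear range. Seed the treated dishes more densely so both arms finish subconfluent. Grow them in 3% oxygen if you can, since that delays senescence.

For the error bars, pair treated and vehicle samples from each embryo on one gel, and plot each line's ratio as one biological replicate. Freeze plenty of P2 vials and run the lines together at matched passage. At this scale each line should take about ten days, and if those are 500 ml bottles, one or two will cover everything, so reserve them from a single lot now.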